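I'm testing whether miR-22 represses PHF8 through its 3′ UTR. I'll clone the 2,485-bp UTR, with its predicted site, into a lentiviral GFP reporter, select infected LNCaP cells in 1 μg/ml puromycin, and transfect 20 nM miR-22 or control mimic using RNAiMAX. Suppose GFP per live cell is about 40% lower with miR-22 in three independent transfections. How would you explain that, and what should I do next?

A 40% fall is a typical size for a miRNA acting on a responsive UTR: miR-22 loaded into Argonaute would pair with the site, promoting transcript decay and reducing translation.

The mimic could instead act on GFP, the vector's promoter or protein production generally. That would have to account for most of the drop to change your reading. A strong chance site in GFP is fairly unlikely and easy to check in the sequence. Your control mimic covers lipid and duplex effects, and measuring per live cell removes simple cell loss. miR-22 could alter growth, but slower division tends to let stable GFP accumulate. I would therefore rank a general effect below UTR-mediated repression, although a reporter lacking the UTR will test it directly.

A 2,485-bp UTR could also respond through another site or through an RNA-binding protein that miR-22 regulates. That matters for claiming direct binding at your predicted site, but the existing seed match makes that site the simplest explanation.

Most likely, miR-22 is repressing the reporter through the PHF8 UTR. Next, mutate three or four seed-pairing bases in the full-length UTR and compare wild-type, mutant and no-UTR reporters, infected at similarly low multiplicity and selected identically. Measure median GFP by flow at 48 to 72 hours, normalising each line to its own control mimic. I expect the mutant to lose most of the repression and the no-UTR reporter to change little. Then check that the mimic lowers endogenous PHF8 protein and mRNA, and whether a miR-22 inhibitor raises them.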